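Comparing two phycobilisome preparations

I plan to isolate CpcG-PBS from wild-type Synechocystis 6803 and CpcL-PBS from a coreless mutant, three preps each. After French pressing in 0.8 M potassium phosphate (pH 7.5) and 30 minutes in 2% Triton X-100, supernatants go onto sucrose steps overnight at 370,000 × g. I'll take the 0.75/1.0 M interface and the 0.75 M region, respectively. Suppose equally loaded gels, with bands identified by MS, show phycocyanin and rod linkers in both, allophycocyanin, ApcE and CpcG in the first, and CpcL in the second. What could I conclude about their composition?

Wild-type cells also make CpcL-PBS, so could some be riding along in your first preparation? A single rod is much smaller than a complete phycobilisome and should remain higher in the gradient. Substantial carryover would also give a CpcL band, which you find only in the second preparation. Traces below detection would not change the comparison.

You can conclude that the first preparation contains conventional phycobilisomes, with phycocyanin rods joined through CpcG to an allophycocyanin core organised by ApcE. The second contains phycocyanin rods with CpcL and no detectable core. The two antennas share their rod components but differ in the attachment linker and the presence of a core.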